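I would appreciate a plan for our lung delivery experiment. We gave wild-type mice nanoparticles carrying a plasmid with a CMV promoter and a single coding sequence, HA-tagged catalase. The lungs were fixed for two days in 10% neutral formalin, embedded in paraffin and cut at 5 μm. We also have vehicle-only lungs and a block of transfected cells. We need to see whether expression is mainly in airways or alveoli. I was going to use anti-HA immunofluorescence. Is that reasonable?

Yes, go ahead with the antibody. My advice would differ if the plasmid made plenty of TagGFP2 or mScarlet. Those proteins can remain visible in paraffin sections, so it pays to dewax, rehydrate, mount with DAPI and look before staining. Success varies between labs and needs checking against a stained adjacent section. Your only product is HA-tagged catalase, though, and neither the tag nor the enzyme is a fluorescent reporter. An unstained slide could not locate it, and retrieval puts no reporter fluorescence at risk.

1. Collect treated lung, vehicle lung and transfected cell sections. Include an extra treated section that will receive no primary antibody.
2. Bake the slides at about 60°C, remove the wax in xylene and bring them through graded ethanols to water.
3. Perform the heat retrieval recommended for your antibody. About 20 minutes near 95°C in pH 6 citrate is a common starting point. Let the slides cool in the buffer.
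4. Rinse in PBS and block for an hour in 5% normal serum from the secondary antibody's host species.
5. Apply a paraffin-validated rabbit anti-HA overnight at 4°C, at the supplier's dilution. A rabbit primary avoids the need for a secondary that would bind the mouse's own immunoglobulin.
6. Wash three times for 5 minutes, then add fluorescent anti-rabbit secondary for an hour in the dark. A far-red dye helps because lung has considerable green background.
7. Wash again and mount in antifade with DAPI.
8. Confirm that the transfected cells stained, then photograph all lung sections at the same unsaturated exposure.

Score cells that are clearly brighter than the equivalent structures in the vehicle and no-primary controls. Sample airways and alveoli across each animal's section so that one heavily dosed region does not decide your answer.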